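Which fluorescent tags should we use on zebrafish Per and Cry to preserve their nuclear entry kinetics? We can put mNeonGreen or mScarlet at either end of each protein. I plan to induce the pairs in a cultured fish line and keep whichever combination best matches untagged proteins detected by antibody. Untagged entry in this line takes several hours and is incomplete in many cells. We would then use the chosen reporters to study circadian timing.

First find out whether your untagged reference changes with importin supply. If transport in the culture sets the pace, a disruptive tag might look harmless, or a small defect might look large.

Fly PER and TIM show why this matters. In one S2 subline they enter slowly and partially, probably for want of importin α1. Adding it makes entry earlier and more complete, yet flies with extra importin α1 keep the same behavioral period. Matching a lag in culture is therefore not enough to show that a reporter preserves clock timing. Here is how to see whether your fish cells have a similar dependence.

1. Identify the importin relevant to your Per/Cry pair, testing candidate zebrafish importin α proteins if necessary. Express it constitutively and at full length. Avoid constructs lacking the importin-β-binding domain, since the fly version grips TIM better but does not carry it in.
2. Transfect inducible, untagged wild-type Per and Cry with either importin or an equal amount of empty vector. Do this before screening any tags.
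3. Add a verified import-defective control. In the fly system, PER stays cytoplasmic despite added importin when expressed alone or with TIM mutated in its nuclear localization signal. Establish a suitable equivalent for your proteins.
4. Fix at two, four and eight hours after induction. Have someone unaware of the conditions score at least 100 cells from each as nuclear, uniform or cytoplasmic.
5. Assess tagged pairs with the same antibodies, times and scoring, at comparable expression levels, so that brightness and fluorophore maturation do not pass for differences in entry.

If importin makes no difference to the untagged pair, omit it and choose the closest match as you planned. If it advances or increases entry, report that dose sensitivity, screen every combination with and without it, and choose the tags that track the untagged proteins in both onset and completeness under both conditions.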